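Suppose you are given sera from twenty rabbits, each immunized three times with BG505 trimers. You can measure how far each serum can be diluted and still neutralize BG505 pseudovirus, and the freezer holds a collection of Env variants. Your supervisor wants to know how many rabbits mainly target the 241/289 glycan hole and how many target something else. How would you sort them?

It is tempting to restore the glycan at 289, using P291S, and count the sera whose titers fall. But in guinea pigs, that change abolishes neutralization by some antibodies to the C3/V4 region next door. Whether rabbits set the same trap is an open question, so we choose a design that would reveal it.

First, put each serum against the parent and three separate knock-ins: S241N, P291S and T465N. Alongside them, run mutants at 339, 363, 392, 357–360 and 396. This is the step that matters most, because you will classify a rabbit by its entire row of results.

Second, run everything in duplicate, with VRC01 as a control. A mutant that markedly shifts VRC01's potency needs checking before you trust it.

Third, divide each mutant titer by the parent titer, and call a ratio below one half a loss. Treat this scheme as a working rule, which you can test by imaging antibodies from a few animals.

Now read across the row. Does activity fall against S241N yet survive N339A and the 357–360 change? That supports the hole. Confirm the footprint by electron microscopy, because the 241 knock-in also blocks some antibodies to the fusion peptide.

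Does it fall at 357–360 or 396? So far, you can say only "C3-region". Those changes impair both C3/V4 and C3/465 antibodies, and the latter dominate neutralization in roughly a quarter of rabbits. A need for glycans 339 and 392 points toward the guinea pig kind of C3/V4 response. Loss against T465N, with the other knock-ins largely tolerated, points toward C3/465, though we cannot yet say how cleanly it divides the two. Never read T465N by itself, since in macaques it also impairs some V1 and gp120/gp41 interface antibodies.

For your twenty rabbits, then, add columns for "possibly mixed" and "unresolved", and put any serum that drops only against P291S in the unresolved column.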